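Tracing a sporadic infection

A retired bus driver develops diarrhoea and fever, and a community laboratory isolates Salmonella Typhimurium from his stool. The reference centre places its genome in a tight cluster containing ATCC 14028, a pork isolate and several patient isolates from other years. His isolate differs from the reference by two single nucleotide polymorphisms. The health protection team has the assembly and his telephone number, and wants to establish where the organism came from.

It is tempting to reason that a wild strain would have drifted further from a laboratory control. Yet descendants of ATCC 14028 occur in patients, food, animals and water, often with no core differences from stocks. They may repeatedly escape and die out before diverging, although that is an inference. Since stocks themselves vary by a few substitutions, and occasionally more than a dozen, origin must be judged from other evidence.

First, list three possibilities: a contaminated or swapped specimen, infection through laboratory exposure, and infection from food, animals or the environment.

Second, ask both laboratories which control strains they really use and when they handled them. Practice varies, and British and Irish laboratories often use serovar Nottingham. Contamination is improbable without the matching strain, and more believable after simultaneous manual handling.

Third, compare the entire assembly with the reference and the cluster, setting aside contaminant DNA and sequencing controls. Engineered transposons or markers signal laboratory origin. Newly acquired natural plasmids or prophages favour, without proving, a period outside. Most genomes of either origin have neither.

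Fourth, review the cluster's sources, dates and locations with the submitters. The pork isolate supports circulation if it came from an independent laboratory that does not use the strain.

Fifth, ask the man about meals, animals, laboratory work, practical classes, household contacts and transport of biological waste. Lack of a laboratory link does not imply a false culture.

Sixth, obtain independent testing of a new specimen or, failing that, reculture the original. Sequencing the same isolate again cannot rule out contamination at the first bench.

Meanwhile, count him as a provisional case unless independent evidence points to contamination. Report that the lineage occurs in both laboratory stocks and real infections, and that his source is unresolved. Similarity alone ties him to neither the pork nor the other patients.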